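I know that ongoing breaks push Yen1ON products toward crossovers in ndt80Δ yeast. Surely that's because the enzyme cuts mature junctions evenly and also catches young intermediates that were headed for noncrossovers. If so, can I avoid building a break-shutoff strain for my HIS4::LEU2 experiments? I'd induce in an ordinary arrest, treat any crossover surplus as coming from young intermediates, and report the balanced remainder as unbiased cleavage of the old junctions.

Written out, that is circular. I'd be assuming even cleavage, discarding whatever disagreed, and announcing even cleavage.

I can rely on continuing breaks causing the skew, and on the products being roughly balanced without them. The young-intermediate story is only one possible mechanism. Yen1ON could instead have some real crossover preference, with Top3 leveling the totals after shutdown by dissolving junctions into noncrossovers, although the junctions do stay stable when nothing is induced. In that case my correction would throw away products of the very junctions I care about. I need to measure what they yield.

First I'll run an uninduced arrest across my whole sampling period. Steady crossovers, steady noncrossovers and near-background breaks would be a sound reason to skip the extra strain. I expect rising noncrossovers, which means crossing my estradiol-inducible allele into the REC104-FRB anchor-away background.

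With that strain, I'll wait until hour seven of sporulation and check that most cells are fully synapsed. Stopping breaks much earlier would cut into my junction supply. One portion then gets rapamycin to 1 µg/mL, and the other gets DMSO. Within about an hour, the treated portion should have almost no break signal.

At hour eight I'll sample each and make four cultures, so that both treatments are represented with 4 µM β-estradiol and with vehicle. I'll follow them to hour twelve, requiring a product plateau in the one given only rapamycin.

My shutdown ratio is (crossovers at twelve hours − crossovers at eight) / (noncrossovers at twelve hours − noncrossovers at eight), using the induced culture. On the DMSO side, I'll deduct the corresponding vehicle increase from both numerator and denominator, or background noncrossovers could bury the skew.

Whatever bias vanishes needed new breaks, and whatever stays mostly reflects handling of the old junctions. I'm dropping the shortcut, and I'll report the measured ratio as what all the active pathways produce together.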